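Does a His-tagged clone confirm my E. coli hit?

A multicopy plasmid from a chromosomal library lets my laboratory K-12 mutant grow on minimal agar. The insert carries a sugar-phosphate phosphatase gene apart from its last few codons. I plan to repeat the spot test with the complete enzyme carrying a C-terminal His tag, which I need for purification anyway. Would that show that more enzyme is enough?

Confirming with a tagged clone is customary, but it can repeat an accident in the original plasmid. Without its stop codon, your gene is translated into the vector. A His tag also changes the enzyme's end, and either change might cause the rescue.

Sequence both junctions and translate through to the first stop. Then clone the complete, untagged gene with its native regulatory regions into that same vector. Spot it beside the original, tagged and empty plasmids on one plate. Credit extra normal enzyme only if the untagged version rescues comparably.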